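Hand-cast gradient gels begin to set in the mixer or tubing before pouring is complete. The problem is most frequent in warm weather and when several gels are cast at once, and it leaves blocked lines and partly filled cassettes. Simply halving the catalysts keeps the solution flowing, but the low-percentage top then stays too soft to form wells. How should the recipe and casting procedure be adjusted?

Chill the solutions and cut the catalysts mainly in the heavy one. Concentrated acrylamide gels sooner, while the dilute top is more vulnerable to oxygen inhibition, so halving both leaves it underpolymerized.

1. Restore the original catalysts in the light solution and keep half in the heavy. Reasonable starting points per 10 mL are 50 µL of 10% APS and 5 µL TEMED for light, and 25 µL and 2.5 µL for heavy.
2. Include 15 to 20% glycerol in the heavy solution to stabilize the gradient. Degas the light solution, then cool both on ice.
3. Set up everything first and add fresh APS just before pouring. Use short tubing and aim to finish in 5 to 10 minutes, splitting large batches and catalysing each separately.
4. Flush the mixer and lines with water immediately afterwards.
5. Overlay gently and allow at least an hour at room temperature. Then form the wells in a separate 3.5 to 4% stacker, using 100 µL of 10% APS and 10 µL TEMED per 10 mL.

Before committing a batch, time 1 mL of each catalysed mix in capped tubes. Both should stay liquid for about twice your pouring time. If the heavy mix sets early, cut its catalysts by another quarter. If the top remains soft, raise its acrylamide by half a percentage point.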